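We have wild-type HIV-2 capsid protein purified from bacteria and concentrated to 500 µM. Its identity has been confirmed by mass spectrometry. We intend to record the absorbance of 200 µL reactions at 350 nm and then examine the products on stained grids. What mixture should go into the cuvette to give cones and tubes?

Use 1 M potassium glutamate at pH 7.0, a choice that follows from how each signal arises.

Absorbance rises when subunits form objects large enough to scatter light. For HIV-2, that step depends on the anion, for unknown reasons. NaCl leaves the trace flat even at 3 M with IP6, while glutamate raises it within minutes. This fixes the salt.

The images reflect how the lattice curves, which depends on pH. Acidic conditions suited to HIV-1 cones close HIV-2 mostly into small spheres, and pH 8 favors tubes. This fixes the pH at 7.0.

Each volume then follows from dilution:

Stock volume = 200 µL × final concentration ÷ stock concentration.

With stocks at pH 7.0, combine 80 µL of 2.5 M glutamate, 10 µL of 1 M potassium HEPES, 4 µL of 50 mM IP6 and 26 µL of water. Add 80 µL of protein last, giving 200 µM, and record for an hour at 37 °C.

Because laboratories do not all agree, run a chloride cuvette too, and inspect both products microscopically to exclude aggregates.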